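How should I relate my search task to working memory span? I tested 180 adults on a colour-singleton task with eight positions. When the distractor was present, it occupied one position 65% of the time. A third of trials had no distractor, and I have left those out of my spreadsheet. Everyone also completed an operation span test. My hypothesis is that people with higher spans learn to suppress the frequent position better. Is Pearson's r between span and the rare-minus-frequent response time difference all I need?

Put the no-distractor trials back, because you need them to test whether your correlation survives adjustment for attentional capture. People who are captured more strongly have more to suppress, so your difference score partly measures distractibility. If span relates to distractibility, your score can inherit something like half of that correlation with no contribution from learning.

1. From mean correct response times, compute S = rare − frequent and C = rare − absent. Call span Y.

2. Estimate the reliability of all three. Split trials randomly within conditions thousands of times, average the correlations between halves, and apply 2r/(1+r).

3. Plot odd-trial against even-trial scores, and session against session if you have a retest. Flag bivariate outliers using minimum covariance determinant distances, with a cutoff fixed beforehand, such as squared distance above 13.8. A few extreme people can supply most of the apparent reliability of S. Their scores may be genuine, so report it both ways.

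4. Before adjusting, recompute S and C from non-overlapping sets of rare-location trials. Otherwise the same noise enters both and distorts the adjustment.

5. Report the raw correlation and the partial correlation, (rSY − rSC × rCY)/√[(1 − rSC²)(1 − rCY²)], with intervals. Better yet, fit all three conditions and span in a hierarchical model with correlated participant effects, and evaluate the formula for each posterior draw. Adjusting for a noisy C leaves some confounding behind.

6. Rerun the correlations without the flagged people.

Claim a link with learning only if it withstands both adjustment and outlier removal. If adjustment erases it, your data cannot tell learning from distractibility. The expected correlation is also capped at √(reliability of S × reliability of Y), so a null means little when S is very unreliable. Experience with this score comes mainly from one version of the task, so let your own reliability estimates guide you.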